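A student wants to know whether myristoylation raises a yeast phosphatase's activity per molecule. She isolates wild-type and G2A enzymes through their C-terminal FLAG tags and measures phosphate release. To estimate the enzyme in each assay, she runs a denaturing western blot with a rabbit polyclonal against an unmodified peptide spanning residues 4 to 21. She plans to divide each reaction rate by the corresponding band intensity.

1. Which measurement could mislead her?

The wild-type band could be far too faint. Nearby myristate can almost abolish recognition by such a serum, even on denatured protein with Gly2 outside the immunogen.

2. How would that affect her conclusion?

Dividing by too little enzyme would inflate wild-type activity per molecule, suggesting activation where there may be none.

3. What should she do?

She should normalize rates to FLAG signal within its linear range. Masking is thinly documented and may not affect her serum, so she should compare both antibodies across dilutions of both enzymes.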